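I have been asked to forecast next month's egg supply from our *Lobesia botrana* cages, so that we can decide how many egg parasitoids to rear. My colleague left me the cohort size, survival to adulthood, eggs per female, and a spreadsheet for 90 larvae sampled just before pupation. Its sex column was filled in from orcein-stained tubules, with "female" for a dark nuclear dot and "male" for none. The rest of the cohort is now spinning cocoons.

My forecast is cohort size × female fraction × survival × eggs per female, so any proportion of females missed comes straight off the egg total. That makes the sex column my first concern.

The dot is W chromatin, and these were fifth instars. In this species it shows well around the third instar but can shrink or disappear in the big nuclei of older females. Some of those "males" may therefore have been female, however carefully my colleague stained them.

I will relabel every negative as undetermined. With F positives and U undetermined, the sample's female fraction runs from F/90 to (F+U)/90. Here the upper bound is 1, so I really have only a minimum. I cannot borrow a correction, since the miss rate is unknown, and a count near half would not validate the column.

Fortunately, the cohort is pupating. I will sex a random sample of pupae by their terminal abdominal segments and use that fraction. For the next cohort, I will request third instars with independently sexed controls, or a gonad check at dissection.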